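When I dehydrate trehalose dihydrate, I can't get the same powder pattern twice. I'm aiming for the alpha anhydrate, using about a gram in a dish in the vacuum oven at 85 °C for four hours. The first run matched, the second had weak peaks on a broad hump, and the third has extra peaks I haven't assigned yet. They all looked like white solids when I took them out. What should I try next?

My best bet is that water is escaping at a different rate in each run, so control the particle size, bed depth and vacuum first. Alpha forms through gentle dehydration with efficient vapour removal. It's also very hygroscopic, so some variation may arise after you open the oven.

The hump in run two indicates amorphous material, probably from the lattice collapsing during dehydration. For run three, compare the extra peaks with references before making more. These positions assume copper radiation.

- A strong peak near 23.8°, with another near 8.7°, suggests dihydrate, from incomplete drying or moisture uptake afterwards. Peaks that grow on repeat scans point to uptake, which calls for better sealing. Too little mass loss points to longer drying.
- Peaks near 6.7° and 20.5° suggest the beta anhydrate, which is encouraged by heat and trapped moisture. Use a thinner bed and better pumping, and check for temperature overshoot.

For the next attempt, use one lot of dihydrate, confirmed by XRD, and take a sieve fraction of roughly 50 to 150 µm. Avoid hard grinding, which can introduce disorder. Spread 200 to 300 mg about 1 mm deep, pull full vacuum at room temperature, and only then warm to 85 °C at around 1 °C/min. Pump continuously for your four hours, recording the pressure and the temperature beside the dish.

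Cool under vacuum, vent with dry nitrogen if available, and cap immediately. Drying in a shallow weighing bottle makes it easy to check for the expected 9.5% mass loss, although that only confirms dehydration. Load a sealed XRD holder in a dry glove bag, and take a quick scan before and after the main one to catch any changes.

If the hump persists, try 60 to 70 °C overnight under vacuum. If the oven remains erratic, establish the conditions on a small sample by TGA under dry nitrogen. Get three matching runs before returning to a gram, and scale up with a wider dish at the same depth.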